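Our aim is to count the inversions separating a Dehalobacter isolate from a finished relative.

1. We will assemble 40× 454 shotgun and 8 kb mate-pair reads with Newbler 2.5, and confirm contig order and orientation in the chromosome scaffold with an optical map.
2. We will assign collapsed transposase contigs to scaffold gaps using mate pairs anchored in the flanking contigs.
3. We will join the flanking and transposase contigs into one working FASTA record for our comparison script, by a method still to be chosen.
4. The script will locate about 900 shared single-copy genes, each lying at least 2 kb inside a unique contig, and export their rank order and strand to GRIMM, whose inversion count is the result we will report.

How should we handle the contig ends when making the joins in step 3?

GRIMM will see only a signed list of genes, so I need to know whether anything done at a join could add, remove, move or flip an entry in that list.

The relative has real sequence across every transposase, whereas your record will have a collapsed consensus with imperfect junctions. Newbler contig ends may overlap their neighbours slightly or stop short of them, so simple joining could duplicate or omit some bases and break a reading frame. That would worry me if you were studying insertion sites. But your markers lie at least 2 kb inside unique contigs, well beyond the expected reach of such errors, and shifting their coordinates leaves their rank and strand unchanged.

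Next I wonder about putting a transposase in the wrong gap, or inserting it backwards. Those contigs carry no single-copy markers, so either mistake would export the same list.

Misplacing or reversing a unique contig would matter more. Inversions often end in repeats, which is also where assemblies break, so a scaffolding error could pass for a real rearrangement. However, that is settled in step 1. The 8 kb mate pairs should comfortably span individual insertion sequences, and the optical map independently confirms order and orientation. Polishing the junctions would add little to that evidence. An inversion too small to contain a marker will be missed, but it would be missed with perfect joins too.

That leaves me with no reason to trim ends, merge overlaps or close gaps by PCR, and I am confident that none of them would change the count. Leave the ends as they are and concatenate the contigs in their confirmed order and orientation, with a fixed spacer such as 100 Ns to mark each join. Then go on to step 4.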